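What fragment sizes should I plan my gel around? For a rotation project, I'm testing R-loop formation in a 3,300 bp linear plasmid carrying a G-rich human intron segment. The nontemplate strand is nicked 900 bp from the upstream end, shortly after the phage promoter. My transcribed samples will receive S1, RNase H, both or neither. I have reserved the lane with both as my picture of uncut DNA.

Best answer: Plan to resolve 900 bp, roughly 2,200–2,300 bp, and 3,300 bp. The two smaller products are most likely in the very lane you reserved for uncut DNA.

While the hybrid is present, it protects the template from S1. Meanwhile, the severed nontemplate strand can double back and base-pair internally. Take away the RNA and the template may have no available partner, so S1 chews through it. The upstream product stops at your nick, hence a tight 900 bp band. The downstream product is 3,300 − 900 minus a variable hybrid length of about 100–200, hence a smear. Many molecules will stay whole.

Add the two enzymes together so that gaps have little chance to close. Use undigested, untranscribed plasmid as your uncut marker, and choose an S1 dose that scarcely cleaves nicked DNA without transcription. Also run a transcribed, unnicked double digest, which should show little breakage.

Treat these sizes as predictions to test. They derive from one GC-skewed region, hairpin formation is inferred, and your flap could reanneal if it folds poorly.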